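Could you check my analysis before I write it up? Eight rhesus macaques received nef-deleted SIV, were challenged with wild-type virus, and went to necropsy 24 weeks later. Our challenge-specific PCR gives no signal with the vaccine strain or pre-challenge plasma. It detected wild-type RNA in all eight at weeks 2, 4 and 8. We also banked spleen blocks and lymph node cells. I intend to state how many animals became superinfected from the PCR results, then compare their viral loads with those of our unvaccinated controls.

Your PCR results answer the question, so go ahead. Extra testing becomes necessary when a vaccinee shows no challenge viraemia and someone wants to call it uninfected. Virus could have entered that animal and been suppressed, leaving only Nef-specific T cells or Nef protein in tissue. All eight of your animals had wild-type RNA in three separate bleeds, so there is no negative result that could conceal an infection. Neither Nef assay could change their status.

1. Confirm that the extraction blanks and amplification controls passed, as you would for any run.
2. Report all eight as overtly superinfected. This holds even if an animal became PCR-negative by necropsy.
3. Plot each animal's challenge-virus load over time, keeping vaccine-virus RNA separate.
4. Compare log-transformed loads between vaccinees and controls at matching times, treating the animal as the unit of analysis and giving confidence intervals.

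If loads are lower in the vaccinees, describe that as improved control after infection. The banked spleen and cells can stay in storage.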